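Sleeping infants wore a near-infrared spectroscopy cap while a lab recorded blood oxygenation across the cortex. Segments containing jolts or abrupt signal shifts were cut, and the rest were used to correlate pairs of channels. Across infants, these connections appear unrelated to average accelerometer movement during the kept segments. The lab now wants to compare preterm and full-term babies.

**1. Why is the movement result insufficient?**

The average ignores everything that was cut. An infant who lost half the recording can look still, yet have noisier or biased connectivity.

**2. What else should be tested?**

Correlate every connection with the number of samples removed and the proportion retained. Compare each distribution of correlations with one obtained by shuffling that measure across infants.

**3. What if only data loss departs from chance?**

That still counts as failure. Revisit artefact correction or exclusions, then repeat all three checks before comparing groups.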